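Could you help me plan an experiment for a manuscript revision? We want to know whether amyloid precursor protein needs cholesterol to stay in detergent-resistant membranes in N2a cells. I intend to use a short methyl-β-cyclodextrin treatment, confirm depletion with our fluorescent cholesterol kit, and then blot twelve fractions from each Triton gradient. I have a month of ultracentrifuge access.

Commit to the gradients now, whatever the kit says. Mild treatment of N2a cells can displace proteins while bulk cholesterol appears unchanged and the phosphatidylcholine and sphingolipid shares decrease. Cholesterol loading still reverses the shift, so rescue alone won't identify its cause. This is known for insulin-degrading enzyme and, partially, flotillin. Results aren't uniform across labs, so check your cultures as follows.

1. Treat with 5 mM cyclodextrin in serum-free medium for 30 minutes at 37°C, alongside time-matched vehicle. Do at least three independent experiments.

2. Give one extra treated set 1 mM water-soluble cholesterol for 30 minutes at 37°C, which is a serviceable starting recipe. Leave another equally long without cholesterol to reveal spontaneous recovery.

3. Assay membrane cholesterol in all four groups, watching for overloading after add-back. Quantify phosphatidylcholine and sphingolipids by thin-layer chromatography against standards. Report amounts per milligram of protein, because percentages cannot demonstrate absolute loss.

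4. Run cold Triton X-100 sucrose gradients on every group. Divide buoyant signal by the sum of all twelve fractions for your protein and flotillin. Blot membrane totals too, to separate movement from disappearance.

5. If cholesterol's role stays unclear and the manuscript depends on it, reduce synthesis genetically and repeat the measurements. A shift with the other lipids stable supports a role for cholesterol, though it won't explain how cyclodextrin acts.

Should neither proteins nor lipids change, measure surface cholesterol before increasing the dose. Should your protein shift with only cholesterol falling, and add-back restore both while recovery fails to, write that cholesterol loss is a supported cause. A shift with other lipids falling, or none measurably falling, could still reflect surface cholesterol that the kit misses, but you won't have shown that. In that case, write "cyclodextrin-sensitive" and submit the lipid data alongside.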